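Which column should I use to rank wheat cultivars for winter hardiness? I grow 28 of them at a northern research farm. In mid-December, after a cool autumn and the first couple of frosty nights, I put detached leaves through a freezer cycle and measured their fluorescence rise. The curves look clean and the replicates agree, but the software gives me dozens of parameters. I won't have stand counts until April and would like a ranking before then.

Your collection date will affect the answer more than your choice of column. After only a couple of frosts, leaf readings can be repeatable and still be a poor guide to which plants live. Go back in late winter, when the crop has been through weeks of freezing weather but has not restarted growth. The benefit holds even though you pick only healthy-looking leaves.

Gather around ten such leaves per cultivar from across your replicates, and add ice to each bag for nucleation. Run the freezer unlit from 0 to −18 °C, hold for four hours, and return to 2 °C, with both ramps at 1.5 °C per hour. Allow 30 minutes of dark adaptation at room temperature before the saturating flash.

From Fo, Fm, F300 (300 µs) and FJ (2 ms), obtain VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Larger values in these columns indicate hardier cultivars:

- Trapping is TRo/CS = (1 − Fo/Fm) × Fo.
- Electron transport is ETo/CS = TRo/CS × (1 − VJ).
- Reaction-center density is RC/CSo = TRo/CS × VJ/Mo.
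- Its counterpart at maximum fluorescence is RC/CSm = RC/CSo × Fm/Fo.

Fv/Fm and the fluxes per reaction center are less dependable for ranking.

You can vet a run without stand counts. Using cultivar means from a single date, correlate those four columns with dissipation, DIo/CS = Fo − TRo/CS. Every coefficient should be negative, usually around −0.4 to −0.8. If the signs are positive or disagree, the plants probably need longer in the field, so collect again.

Once that looks right, see whether the four also rise with ETo/RC = (Mo/VJ)(1 − VJ), normally with correlations over 0.7. If they don't, suspect badly damaged foliage, but don't discard the run for that alone.

These are retrospective rules of thumb, and the timing may not carry over to mild climates. Back up any important decision with a whole-plant regrowth test.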